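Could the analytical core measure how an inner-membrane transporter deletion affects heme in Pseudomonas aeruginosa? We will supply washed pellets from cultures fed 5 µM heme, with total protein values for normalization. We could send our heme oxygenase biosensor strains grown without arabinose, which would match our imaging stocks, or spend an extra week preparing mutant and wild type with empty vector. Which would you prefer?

Most people would worry about unequal amounts of cells, but your protein values take care of that. What concerns us is that the first option leaves a biologically active probe in both strains, merely turned down. Probes can alter what they report at levels that leave an organism looking healthy. In the fungus Aspergillus, moderate expression of the actin marker Lifeact makes actin cables long and sluggish, although colonies grow normally.

Your probe degrades heme, and the oxygenase is present even in uninduced cells. You can't count on its influence cancelling between genotypes. A transporter mutant can fall below wild type with the sensor, induced or not, and rise above it with empty vector. That is known clearly for just one mutant, and leaky expression is only the suspected cause. Still, we could send you an accurate measurement from which you would conclude the reverse of what the deletion does.

Please take the extra week, since uninduced cells cannot stand in for sensor-free ones. Grow the empty-vector pair in the same medium and heme batch, and harvest them together. We will run both pyridine hemochrome and porphyrin fluorescence assays, subtracting an unheated blank from the latter to allow for existing protoporphyrin. If they disagree, we will call the result unresolved. Send induced and uninduced sensor cultures grown alongside if you also want to interpret your images, but base the claim about the deletion on the empty-vector ratio.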